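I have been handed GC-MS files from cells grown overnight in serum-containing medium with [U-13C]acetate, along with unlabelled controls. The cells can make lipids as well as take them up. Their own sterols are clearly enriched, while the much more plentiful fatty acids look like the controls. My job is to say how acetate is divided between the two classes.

I cannot read the division from enrichment, because excess enrichment is incorporated tracer carbon divided by total pool carbon. Serum can fill the fatty acid pool, so its size does not imply greater acetate use. If it is ten times larger, equal incorporation gives a tenth of the excess, which natural 13C background may hide.

I will estimate that ratio from independent figures for incorporation and pool size. If it approaches the scatter among controls, I need 14C, whose background is negligible.

I will incubate about 10^8 cells for 16 hours in 5 ml containing 4 mM acetate and 10 µCi of [1-14C]acetate. After extracting and transesterifying the lipids, I will separate methyl esters from sterols by thin-layer chromatography. Each band's dpm, divided by the medium's dpm per nmol of total acetate, gives retained acetate, which I will normalise to time and cell number.

Until then, fatty acid enrichment is below detection. Dilution is a likely but untested explanation, so I could also see whether delipidated serum reveals enrichment.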